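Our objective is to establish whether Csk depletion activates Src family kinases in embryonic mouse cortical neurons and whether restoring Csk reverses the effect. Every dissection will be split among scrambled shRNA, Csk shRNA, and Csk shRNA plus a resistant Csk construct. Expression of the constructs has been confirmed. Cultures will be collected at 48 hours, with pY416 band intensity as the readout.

**Primary outcome.** We will score each culture as R = pY416 recovered with surface proteins / pY416 in the starting lysate. Lysate alone may barely move, probably because it includes perinuclear kinase that Csk scarcely regulates. That would leave no visible effect to rescue.

**Sample requirements.** Neurons must be intact during cold labeling with impermeant biotin. After quenching, they will be lysed in Triton buffer with protease and phosphatase inhibitors, sampled for input, and incubated with streptavidin-Sepharose. SDS lysates are ineligible because capture of the kinases depends on their remaining bound to labeled proteins.

**Comparisons.** Fixed proportions of both fractions will be blotted together below saturation. Within each dissection, we will calculate knockdown R / scrambled R and rescue R / knockdown R, then test each set against one by t test. Pull-down and input intensities will also be tabulated.

**Interpretation.** No-biotin, cytosolic marker and total kinase controls will assess background, leakage and recruitment. Conclusions will cover surface-associated Src family kinases collectively. Since validation is sparse, preliminary cultures will determine how many dissections are needed.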